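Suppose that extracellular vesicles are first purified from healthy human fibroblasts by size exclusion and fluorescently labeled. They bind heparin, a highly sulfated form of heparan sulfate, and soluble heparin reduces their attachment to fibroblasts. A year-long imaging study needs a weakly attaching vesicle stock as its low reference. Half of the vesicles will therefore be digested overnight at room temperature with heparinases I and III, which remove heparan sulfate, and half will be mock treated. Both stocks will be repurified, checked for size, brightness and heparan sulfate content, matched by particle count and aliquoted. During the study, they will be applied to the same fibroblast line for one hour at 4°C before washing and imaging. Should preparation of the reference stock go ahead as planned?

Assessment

Binding to heparin tells us that the vesicles carry proteins that recognize heparan sulfate. Soluble heparin would occupy those proteins, so the simplest reading of the competition is that vesicles grip heparan sulfate on the fibroblasts. Neither observation shows that they need any of their own, which is what the digestion removes.

A 100 nm vesicle has about 0.03 square micrometers of surface. If a fibroblast displays a hundred thousand to a million chains over a few thousand square micrometers, a vesicle of similar composition carries roughly one to ten. We would be removing that handful while leaving every cellular binding site intact. Those few chains could matter if they tether a bridging protein such as fibronectin, but stripping them could equally free binding proteins and increase attachment. Even if they accounted for a third of binding, the stock would retain two thirds of its signal, making it a poor low reference.

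Could leftover enzyme strip the cells instead? Heparinases are under about 10 nm across, so repurification should remove most of them, and an hour at 4°C gives any traces little opportunity. The cold also suppresses uptake, leaving surface attachment as the readout. Incomplete digestion would show in the heparan sulfate measurement, while overnight aggregation or dye loss would show in size and brightness, with the mock stock sharing the same aging. None of these is a serious concern. However, every planned check could pass without attachment having fallen, because none measures it.

Preparation of the full stock should therefore wait, as it is more likely than not that the digested vesicles would attach too well. We should first digest one small aliquot and compare it with mock-treated vesicles in the actual cold binding assay, including soluble heparin as the benchmark for weak attachment. Only if digestion brings binding down near that level should we make the year's supply.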